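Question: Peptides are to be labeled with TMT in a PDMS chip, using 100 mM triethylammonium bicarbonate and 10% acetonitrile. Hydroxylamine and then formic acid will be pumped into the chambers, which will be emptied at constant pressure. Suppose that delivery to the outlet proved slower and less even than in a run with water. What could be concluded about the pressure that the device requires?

Model answer: The two runs differ in chemistry, and that chemistry was developed for tubes. When reagents are transferred to a device made of something else, they may alter the device itself, so an apparently mechanical fault can have a chemical origin.

Here, hydroxylamine followed by formic acid can generate obstructing bubbles and darken PDMS. Why it does so is unsettled. Poor delivery therefore wouldn't establish that the design needs more pressure. Nor would bubbles convict the bicarbonate, since the problem disappears with a Tris quench while that buffer remains.

The quencher should be changed first. Replace hydroxylamine with 50 mM Tris, from a 200 mM stock at pH 8, shake for an hour, and acidify to 5% formic acid. Confirm that the channels remain clear, and then measure delivery again at the original pressure.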